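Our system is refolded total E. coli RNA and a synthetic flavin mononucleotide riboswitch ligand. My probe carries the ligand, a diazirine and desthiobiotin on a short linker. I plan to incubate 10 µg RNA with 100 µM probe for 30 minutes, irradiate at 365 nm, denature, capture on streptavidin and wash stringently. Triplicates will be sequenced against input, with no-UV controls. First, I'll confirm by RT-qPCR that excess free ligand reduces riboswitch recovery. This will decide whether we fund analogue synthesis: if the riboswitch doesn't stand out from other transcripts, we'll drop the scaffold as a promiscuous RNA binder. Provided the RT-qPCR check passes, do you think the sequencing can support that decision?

The no-UV controls cover RNA that sticks to the beads, and the input covers abundance. Desthiobiotin binds streptavidin less tightly than biotin, so stringent washing could cost yield, but a passing RT-qPCR check would show that enough survives. It would also show that some riboswitch refolds and accepts the tagged ligand.

That leaves the question of why other transcripts would be captured. The diazirine reacts with whatever is nearby, and the linker and desthiobiotin can make their own contacts with RNA. Any resulting capture is UV-dependent, so it passes your no-UV control and looks just like binding by the scaffold.

Could that background be large enough to matter? If the probe's affinity is around a micromolar or better, the pocket is essentially saturated at 100 µM, while incidental labelling keeps rising with concentration. The riboswitch offers one pocket, probably crosslinked at low yield, whereas a long transcript offers hundreds or thousands of positions, and one adduct can pull down the whole molecule. As an illustration, one adduct per 50,000 nucleotides would tag about 2% of a 1,000-nucleotide RNA, rivalling a pocket labelled with 2% efficiency. A selective ligand could therefore give a riboswitch that does not stand out.

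The RT-qPCR check cannot exclude this, because it tells you that riboswitch capture is competable and says nothing about why the other RNAs appear. You need that information across the transcriptome. Sites that recognise the ligand should lose signal when free ligand is added, although very weak scaffold binding might resist competition. A matched probe lacking the ligand would help separate that weak binding from labelling due to the tag.

As designed, then, the sequencing cannot justify dropping the scaffold. Run it with two additional triplicate arms, one with excess free ligand and one with the ligand-free probe at the same concentration. Judge selectivity by which transcripts are captured in a ligand-dependent, competable way, and drop the scaffold as promiscuous only if many unrelated RNAs meet that test.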